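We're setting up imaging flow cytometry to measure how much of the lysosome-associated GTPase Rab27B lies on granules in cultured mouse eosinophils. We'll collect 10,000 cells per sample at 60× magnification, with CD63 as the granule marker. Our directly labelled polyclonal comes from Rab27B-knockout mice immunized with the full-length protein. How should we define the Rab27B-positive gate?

A gate separates bright cells from dim ones, but you also need it to separate a protein from its close homologue. Ordinary negative controls can't do that, as they lack the very antibodies that might bind both. How much this matters depends on the cells: if the homologue is recognized a tenth as well but is ten times as plentiful, it provides half the fluorescence.

Your homologue is Rab27A, which is about 70% identical and also associates with secretory granules. If it predominates in these cultures, a gate drawn on an isotype control could admit cells with hardly any Rab27B, and overlap with CD63 would seem to confirm them. You would overestimate both the positive fraction and the granule pool.

I don't know that your antibody cross-reacts, but its origin doesn't clear it. Blots in another protein family show that an immunized knockout can make antibodies against a paralog of its own.

Before gating, measure Rab27A and Rab27B in eosinophils from your own protocol, on the culture day that you'll use. Run 25 µg of lysate beside platelets, which are rich in Rab27B, and about 2–8 ng of each purified protein. If Rab27B is undetectable, change cell type. If it's present, stain wild-type, Rab27B-null and Rab27A-null eosinophils identically. Should granule staining persist in Rab27B-null cells, try adsorbing the antibody against purified Rab27A and rerun all three. Once that staining is gone, set your gate just above the Rab27B-null population.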